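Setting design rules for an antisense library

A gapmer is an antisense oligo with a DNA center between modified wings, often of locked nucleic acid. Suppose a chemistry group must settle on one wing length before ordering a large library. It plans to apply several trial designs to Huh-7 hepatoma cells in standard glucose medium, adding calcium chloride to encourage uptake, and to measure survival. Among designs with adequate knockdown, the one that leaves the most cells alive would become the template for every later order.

Compare toxic and tolerated controls in glucose and galactose before letting survival data choose the template. In Huh-7 cells dosed with calcium, one locked nucleic acid gapmer, whose liver-directed form harms mouse liver, is markedly less lethal in glucose than in galactose. How widely this extends to other sequences is unsettled. If it applies to the trial designs, harmful and benign ones could look nearly alike, and the whole library would inherit a poor choice.

1. Prepare glucose medium and matching glucose-free medium with 10 mM galactose. Include 10% fetal bovine serum and 9 mM CaCl₂ in both.

2. On one plate, give cells in each medium no oligo, a known hepatotoxic gapmer at 2 µM, or an animal-tolerated single-stranded gapmer at 2 µM.

3. Read viability at 72 hours, since an early reading can miss cell loss. Subtract cell-free blanks and divide by the untreated signal from the same medium.

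4. If untreated or tolerated cells fare badly, adjust medium, calcium or dose. If neither medium reveals toxicity, check uptake and prolong treatment.

5. Adopt galactose if it widens the separation between the controls. Otherwise retain glucose.

6. Test the designs in that medium at 0.125–2 µM for 72 hours, and compare their survival curves. Rank knockdown separately at 24 hours in calcium-enriched glucose medium.

A student may ask, "Do we actually know why the sugar makes a difference?" The cause has not been pinned down. Most likely, glucose lets cells ride out mitochondrial damage by glycolysis, whereas galactose leaves them reliant on mitochondria. It could also be that removing glucose in high calcium increases uptake or makes cells more fragile generally. The control plate is useful under either explanation, so run it and choose the template in the medium that better distinguishes the controls.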